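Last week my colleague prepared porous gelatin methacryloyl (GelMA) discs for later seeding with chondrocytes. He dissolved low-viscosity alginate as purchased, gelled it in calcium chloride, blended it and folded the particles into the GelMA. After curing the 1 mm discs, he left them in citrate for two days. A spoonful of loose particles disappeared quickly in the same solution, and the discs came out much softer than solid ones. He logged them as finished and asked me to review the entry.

Neither observation shows that the alginate has left. Loose particles disperse as soon as citrate captures their calcium, whereas embedded chains must also travel through crosslinked GelMA. Even a low-viscosity product may be about 170 kDa, probably too long to make that journey in two days. Softness does not settle the matter, since a partly emptied gel is about as soft as a cleared one.

I would remake the batch with shorter chains. He should keep 20 mg/mL alginate covered and stirring at 80 °C for three days to reach roughly 16 kDa. He should then dialyze it in 3.5 kDa tubing, freeze-dry it and prepare particles as before. The cured discs need 48 hours in 55 mM citrate in phosphate-buffered saline at 37 °C, followed by rinsing.

This has not worked equally well in every lab, so he should first try it with fluorescein-labeled alginate, keeping his original material as a labeled control. Images of the disc centers before and after washing will reveal substantial retention, although traces could go unseen.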